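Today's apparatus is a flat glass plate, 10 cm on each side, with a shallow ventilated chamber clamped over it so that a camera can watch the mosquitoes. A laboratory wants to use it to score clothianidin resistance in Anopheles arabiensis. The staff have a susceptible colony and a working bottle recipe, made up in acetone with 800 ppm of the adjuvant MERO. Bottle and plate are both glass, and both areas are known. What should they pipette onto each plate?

Settle the MERO level first, starting at 2000 ppm in acetone, and then find the insecticide dose afresh. Expose mosquitoes to plates carrying only that diluent, and if they tolerate it, use it for every dilution.

Why can't we simply scale by area? That works roughly for insecticides applied in plain acetone. Those needing MERO can be about 10 to 200 times less potent on tiles than in bottles, even when the tile is glass, and nobody yet knows why. A copied recipe can therefore make susceptible mosquitoes look resistant. Clothianidin on tiles also responds far more steeply to MERO than it does in bottles, so changing the adjuvant later would undo your calibration.

Next, calculate the surface dose in mg/m², which is concentration in mg/ml times volume in ml, divided by area in m². With 0.5 ml on our plate, that is 50 times the concentration.

Test the susceptible colony on fivefold dilutions from 500 down to about 0.006 mg/m². Dry the plates for an hour, expose for 30 minutes and count deaths at 24 hours. Keep that whole range, because the evidence for the size of the gap is thin and your own curve must locate it. Add doses where mortality climbs, and confirm on independently coated batches that it levels off near 100%.

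Now estimate the dose that kills 99.9% and double it. This is your provisional discriminating dose, and dividing by 50 gives the coating concentration in mg/ml. From here on, hold MERO, volume and timings constant.

Finally, run susceptible mosquitoes and standard bottles beside every field sample. If the reference insects survive, suspect the assay. Applying insecticide directly to the insect helps separate poor delivery from resistance. Your plate dose is unvalidated, so formal reports still rest on standard assays.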